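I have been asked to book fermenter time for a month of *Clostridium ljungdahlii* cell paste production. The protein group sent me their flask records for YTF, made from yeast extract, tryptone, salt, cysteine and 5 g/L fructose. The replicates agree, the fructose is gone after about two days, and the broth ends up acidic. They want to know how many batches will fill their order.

Most people would divide the order by the flask yield and allow two days per batch. But plain YTF leaves this organism short of iron, so I could be booking double the time per run for little more than half the paste. Iron-starved cells still finish their sugar reproducibly, and the acidity makes a tempting explanation.

Before booking, I will split one preculture between plain YTF and YTF with 20 µM iron(II), which is 5.6 mg/L iron(II) sulfate heptahydrate. I will follow CO₂ transfer rate, or sample fructose and OD frequently. A sugar-free flask, inoculated without sugar carryover, will identify any early peak due to the complex ingredients.

A long, flat rate with fructose remaining points to a limitation. If iron turns that into a rise lasting until the sugar is gone, I will remeasure paste yield and duration and schedule from those. Otherwise, I will try other nutrients singly, then pH and product inhibition. The dose rests on limited evidence, so this check must use our production ingredient lots.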